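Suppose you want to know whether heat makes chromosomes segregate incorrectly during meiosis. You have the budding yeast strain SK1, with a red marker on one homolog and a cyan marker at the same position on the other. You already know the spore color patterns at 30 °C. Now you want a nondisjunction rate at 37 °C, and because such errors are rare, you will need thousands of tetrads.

Sporulate those cells on acetate agar. Spread a YPD overnight culture, resuspended in water, on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, and leave it for ten days at 37 °C. Plate your controls too. Why not use a shaking flask? The hottest temperature at which yeast sporulates depends on how you culture it. Here you can expect most cells to form asci on agar, and very few in liquid. Other strains need a pilot, but try plates before you turn down the heat or shorten the exposure.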